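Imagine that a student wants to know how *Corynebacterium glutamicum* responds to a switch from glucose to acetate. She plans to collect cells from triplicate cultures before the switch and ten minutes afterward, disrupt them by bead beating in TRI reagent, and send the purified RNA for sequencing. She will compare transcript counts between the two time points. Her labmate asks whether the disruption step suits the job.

**Question 1. When would beads be a concern with this bacterium, and what could replace them?**

They are a concern when genomic DNA is wanted for long reads, since fragments can fall below roughly 10 kb. For isolate BRC-JBEI 1.1.2, Zymolyase with SDS, Triton X-100, Tween-80 and DTT is a working alternative. It provides DNA fit for a single-scaffold PacBio assembly, even with no yeast glucan in the cells.

**Question 2. Does that concern apply to her samples?**

No, because she is measuring RNA. Genomic DNA will be discarded, so its length is irrelevant. Beads open the tough envelope quickly while TRI reagent inactivates ribonucleases. The long-read recipe involves hours of warmth and contains RNase A, which would destroy her material.

**Question 3. How should she proceed?**

She should harvest rapidly, freeze the pellets and beat them in TRI reagent in short bursts, cooling between bursts. She should then separate the phases with chloroform, recover RNA from the aqueous layer, treat it with DNase and confirm its integrity. Bead beating is the right choice, and she should keep it for all six samples.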